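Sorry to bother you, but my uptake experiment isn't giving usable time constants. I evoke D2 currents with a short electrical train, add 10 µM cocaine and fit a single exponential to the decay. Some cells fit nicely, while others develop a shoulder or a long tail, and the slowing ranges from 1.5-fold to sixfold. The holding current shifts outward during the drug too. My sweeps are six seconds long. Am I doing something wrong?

Your sweeps are probably too short, but the shoulder and outward shift are expected. With uptake blocked, dopamine spreads farther and activates D2 receptors tonically, so the decay needn't be exponential.

- Record for 20 to 30 seconds, with trains about two minutes apart, so the tail returns to baseline.
- Measure half-decay time and charge divided by peak, using each sweep's own baseline. Half-decay may rescue your existing data.
- Use fewer pulses and similar starting amplitudes to limit dopamine pooling.
- Try 1 µM cocaine, since 10 µM can begin to affect excitability. Allow about ten minutes to equilibrate.

Finish with 1 µM sulpiride, which should remove the evoked current and reverse the holding shift. If a shoulder survives, check your GABA-B block and consider serotonin, whose uptake cocaine also blocks.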